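Does finding nothing mean that nothing happened? Small fibrin clots injected into the artery feeding a rat's brain block vessels within an hour, but can be gone the next day, by an unknown route. Investigators must look within hours. Whenever a system can remove the evidence, the sampling time helps decide the result.

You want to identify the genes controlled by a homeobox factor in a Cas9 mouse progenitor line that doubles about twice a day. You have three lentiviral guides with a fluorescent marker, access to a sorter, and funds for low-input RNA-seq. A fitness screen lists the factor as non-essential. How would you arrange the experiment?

Here too, you start a process whose traces may not wait for you.

| Rat brain | Edited pool |
|---|---|
| Clots are injected | Guides are delivered |
| Vessels are blocked | Target expression shifts |
| Clots are cleared | Knockouts may be outgrown or compensate |
| Late sections look empty | Late RNA suggests few targets |

The match fails at the start. Clots act on arrival, whereas guides need about a day to be expressed and existing protein must then decay, so sampling within hours would be useless.

The window has to be learned by experiment. In sorted, dividing pools, even a non-essential factor's response can show on days 3–5 and vanish by about day 7. Findings elsewhere are mixed, so pilot days 2, 3, 4, 5 and 7 against matched controls, and take the earliest reproducible signature. Failing that, harvest on day 4, or day 2 for an essential gene. Regard a late blank as unresolved.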